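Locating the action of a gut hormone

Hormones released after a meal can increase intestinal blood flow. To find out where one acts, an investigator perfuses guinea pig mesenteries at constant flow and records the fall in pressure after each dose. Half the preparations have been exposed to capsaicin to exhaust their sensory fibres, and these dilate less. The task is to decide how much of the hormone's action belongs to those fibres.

The customary approach assigns the lost dilation to nerves, provided that acetylcholine remains effective. That safeguard is inadequate. Calcitonin gene-related peptide discharged by capsaicin can nearly eliminate stimulated endothelial nitric oxide (NO) synthesis in an hour, while substitute prostanoids and continuing hyperpolarization sustain the acetylcholine response. Lost NO is then counted as lost nerve activity.

Make the comparison with NO removed from both groups. Apply 100 µM nitro-L-arginine for at least 45 minutes, including 10 µM indomethacin because prolonged blockade also recruits prostanoids. Match phenylephrine tone, give the hormone, and subtract percentage relaxation after capsaicin from that after time-matched vehicle. A remaining gap supports a neural contribution. If the gap closes, NO loss may explain it, although nerves could act in series with NO.

The interference is known from one laboratory's work on male rats. To look for it in guinea pigs, test acetylcholine before and after capsaicin in separate beds, under indomethacin and 70 mM KCl substituted for sodium. Weakened relaxation with a preserved NO donor response reveals an endothelial deficit.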